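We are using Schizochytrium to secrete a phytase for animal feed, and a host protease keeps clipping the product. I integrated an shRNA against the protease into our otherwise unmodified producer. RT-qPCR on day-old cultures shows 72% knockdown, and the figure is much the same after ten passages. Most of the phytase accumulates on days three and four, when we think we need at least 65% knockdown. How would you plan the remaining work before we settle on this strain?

Get a late measurement before committing, because this strain may well miss your threshold. Your passage checks compare cultures of equal age. Within a single culture, Schizochytrium tends to lose shRNA repression, however steady the promoter's native transcript is. One unproven explanation is that it has no RNA-dependent RNA polymerase (RdRP) to reinforce the signal.

1. Budget for about 52–60% knockdown at 96 h. Those figures are 72 − 20 and 72/1.2, two readings of the roughly 20% that an added RdRP wins back. This is only a rough guide, and some constructs lose little. Plausible losses of 5–35 points leave you between 37% and 67%, on either side of your requirement.

2. Grow three independent transformants beside the producer without the hairpin, and sample at 24, 60 and 96 h. At each time, divide their normalised protease mRNA by the producer's and subtract the result from one.

3. If they fall short, compare the same cassette with and without fission yeast RdRP over the full run. For deeper repression, vary promoter strength and target position, and choose on days three and four.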